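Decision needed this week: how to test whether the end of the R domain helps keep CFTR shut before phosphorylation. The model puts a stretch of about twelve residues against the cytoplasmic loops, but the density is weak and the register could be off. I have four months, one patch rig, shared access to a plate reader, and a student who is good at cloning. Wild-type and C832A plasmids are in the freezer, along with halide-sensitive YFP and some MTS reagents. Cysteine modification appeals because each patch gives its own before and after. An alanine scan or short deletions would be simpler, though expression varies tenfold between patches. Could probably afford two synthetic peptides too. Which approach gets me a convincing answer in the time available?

I'd use short deletions, screen them with YFP, and confirm by patching. Deletions tolerate an uncertain register, whereas single cysteines or alanines could miss the contact or disturb it too little.

You can also keep the internal control you like. Measure current in ATP before PKA, then divide by the current after full phosphorylation in the same patch, which cancels the variation in expression.

- In month one, make the full twelve-residue deletion, two overlapping deletions shifted to either side, a flexible linker replacement of equal length, and a control deletion elsewhere in the R domain. Use the wild-type background and avoid removing PKA sites. The linker distinguishes losing a contact from shortening the chain.
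- In month two, measure iodide quenching of YFP with and without 10 µM forskolin. Use this only to rank constructs, since resting cells have some PKA activity. Check maturation by western blot, and grow poor expressers at 27 °C.
- In months three and four, patch wild type, the control deletion and the best two mutants, aiming for eight to ten patches each. Record without ATP, with 2 mM MgATP, and then with PKA added. Finish with CFTRinh-172 to estimate leak.

The convincing result is increased ATP-dependent activity before PKA in both the deletion and the replacement, persisting after phosphatase treatment. Check open probability after PKA in a few small patches too, because a lower maximum would inflate your ratio. Patch the full deletion as soon as it exists, so you learn early whether there is an effect.

Buy the peptides only if that works. Inhibition of the deletion mutant by the native peptide, but not a scrambled one, would be strong independent support, although failure means little because an untethered peptide may bind weakly.

If the deletions stay shut, try one larger deletion to test for redundant contacts. Save cysteine modification for mapping the register afterward. It needs more than a before and after, because C832A itself can respond to cytoplasmic reagents: MTSET can roughly triple its current, even after washout, and MTSES can inhibit it irreversibly. This may not hold in every lab, so test both on plain C832A first. Drop MTSES if it inhibits, and count a site only if its MTSET response before PKA clearly exceeds the parent's.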